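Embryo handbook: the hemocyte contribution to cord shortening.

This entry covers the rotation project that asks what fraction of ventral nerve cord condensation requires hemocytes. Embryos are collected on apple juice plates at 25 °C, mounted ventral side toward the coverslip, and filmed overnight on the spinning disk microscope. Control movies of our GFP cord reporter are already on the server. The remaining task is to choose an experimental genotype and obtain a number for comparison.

A quick RacN17 cross would overstate the requirement, because hemocytes stuck in the head keep secreting collagen IV, and the embryos acquire gut hernias and misshapen cords.

1. Use a serpent allele that abolishes hemocytes, so none can overload the head.
2. Stain whole embryos at stages 13–14 and later, because bare cords cannot prove absence.
3. Analyze damaged embryos separately, since injury alters length.
4. Report 1 − S(mutant)/S(control), where S is the fraction of starting length lost, using age-matched siblings because shortening slows with age.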